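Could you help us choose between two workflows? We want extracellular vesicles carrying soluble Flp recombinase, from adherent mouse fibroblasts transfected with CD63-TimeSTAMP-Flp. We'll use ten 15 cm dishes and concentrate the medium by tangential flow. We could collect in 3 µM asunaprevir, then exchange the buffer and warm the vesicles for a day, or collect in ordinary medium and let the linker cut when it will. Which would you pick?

Reply: The first workflow looks more controlled because it separates loading from release. The price is that all the release must then occur inside a harvested particle. Protecting a precursor pays only if you can convert it later, and an enzyme's behaviour in cells is no assurance of that.

With CD63-anchored Cre in HEK293-derived cells, the bargain fails. Asunaprevir gives vesicles containing intact fusion, and neither purification nor days of warming frees an appreciable amount. Lingering inhibitor has been suggested, but the cause remains unsettled. Meanwhile, the feared premature cutting is tolerable, apparently being slow enough that some cargo is packaged while still anchored. The evidence covers just one anchor and cargo, but it makes me suspect that your first option would spend ten dishes on Flp that stays stuck to the membrane.

I'd pick ordinary medium, keeping asunaprevir out from transfection through purification. Collect at about 48 hours and use or freeze the vesicles directly. To confirm the choice in fibroblasts, give two dishes 3 µM drug and blot equal particle numbers from each condition, looking for more free Flp without it. Warm an aliquot of each for 24 hours at 37 °C too, and unless that adds free Flp, regard cleavage as finished at isolation. Should the yield disappoint, try a new batch with the Synechocystis DnaB mini-intein, using the C1A and S155D substitutions.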